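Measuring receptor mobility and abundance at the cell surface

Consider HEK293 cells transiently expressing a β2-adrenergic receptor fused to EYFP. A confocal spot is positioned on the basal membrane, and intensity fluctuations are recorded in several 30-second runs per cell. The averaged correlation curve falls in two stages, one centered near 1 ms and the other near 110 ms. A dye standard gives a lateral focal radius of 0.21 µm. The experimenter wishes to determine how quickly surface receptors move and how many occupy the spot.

The model must account for everything illuminated. A plasma membrane some 10 nm thick occupies a sliver of a focus roughly 2 µm long, and receptors on membranes inside the cell contribute too. Their motion can supply a quarter or so of the diffusion amplitude. Treating the early stage as blinking then overstates both the dark fraction and the surface population.

First, define a surface term and an interior term:

M(τ) = 1/(1 + τ/τslow)

C(τ) = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))]

Then fit their weighted sum, multiplied by a photophysical factor:

G(τ) = (1/N)[1 − T + T exp(−τ/τT)][(1 − f)M(τ) + fC(τ)] + G∞

Here N denotes apparent particle number, f the interior amplitude fraction, T the dark fraction, and G∞ the offset. Fix the focal aspect ratio s by calibration. Initialize τT at 5–10 µs and constrain it to remain much shorter than τfast. With D = w₀²/(4τD) and w₀ = 0.21 µm, the two stages correspond to about 0.1 and 11 µm²/s.

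Next, validate the assignment on several cells. The most direct control is to double the pinhole diameter. Transit times grow with the observed volume, whereas photophysical times scarcely respond. An early decay that ignores this change belongs to photophysics.

Four further checks provide support. Fit a rival model with an exponential replacing C, and judge it by weighted residuals, since adjusted R² discriminates poorly. Refocus toward the cytoplasm, which should increase f without altering either coefficient. Where feasible, use a membrane-impermeant label, which should leave little 3D component. Finally, immunoblot cytosolic and membrane fractions for the tag. Intact receptor restricted to membranes, with no free tag, implicates internal membranes.

Report the component as fast intracellular diffusion. Transport vesicles are only a proposed carrier, and the coefficient is high for their size. The surface count equals (1 − f)N only if both species have the same brightness. Because the evidence is narrow, repeat the controls for other proteins, tag positions, or stable lines.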